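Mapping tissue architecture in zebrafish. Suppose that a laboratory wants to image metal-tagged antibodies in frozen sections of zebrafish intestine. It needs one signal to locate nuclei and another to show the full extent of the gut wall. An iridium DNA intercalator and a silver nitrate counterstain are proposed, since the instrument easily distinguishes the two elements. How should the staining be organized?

A metal image records where an element ends up, whether it is bound to tissue or lying in a deposit. Stains with distinct signals can therefore still mark the same debris. In paraffin sections of fixed epithelial cell pellets, iridium followed by Tris-buffered saline (TBS) and 10 µM silver nitrate produces flakes containing both metals, probably through joint precipitation. These can be mistaken for sample. In frozen intestine, this is a risk to check.

The simplest design omits silver. Rescale each well-stained membrane and cytoplasmic channel so that its 0.5th and 99.5th percentiles become 0 and 1, average the channels, and pair the result with iridium. Confirm that the composite covers the gut wall.

If silver is indispensable, prepare four adjacent sections: iridium only, silver only after TBS, both separated by TBS, and both separated by thorough water washes. Overlay the metal images. Flakes with a single stain show that the combination is not the whole problem. Trust water as a remedy only if flakes appear with TBS and vanish with water. Use both stains only under conditions that your controls show to be clean.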